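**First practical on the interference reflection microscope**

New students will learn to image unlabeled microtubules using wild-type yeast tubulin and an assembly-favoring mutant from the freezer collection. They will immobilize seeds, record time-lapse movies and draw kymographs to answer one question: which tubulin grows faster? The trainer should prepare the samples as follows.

1. Test the mutant alone beforehand, from wild-type levels down about tenfold, alongside wild type. Even healthy mutant protein may give nothing measurable at standard levels.
2. Teach at concentrations that work. Without shared ones, compare slopes of rate against concentration, because speed depends on concentration.
3. If none works, try half mutant, half wild type, against wild type at the same total. Check that the wild-type half alone gives no growth, to show that the mutant contributes. Success beyond α-V410A is uncertain.
4. Have students record any such rates under the blend's name.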